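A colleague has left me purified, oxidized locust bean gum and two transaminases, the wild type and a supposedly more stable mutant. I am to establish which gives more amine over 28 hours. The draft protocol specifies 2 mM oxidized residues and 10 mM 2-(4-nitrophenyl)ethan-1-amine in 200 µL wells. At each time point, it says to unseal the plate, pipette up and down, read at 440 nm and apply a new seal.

The instruction to mix and reseal stands out, because this donor produces a red solid. Pipetting makes an opaque suspension with errors I cannot predict, and each discarded seal takes any attached signal with it.

Instead, I will apply one optically clear adhesive PCR film, record a baseline, and incubate the plate film side down at 37 °C and 600 rpm. The solid then builds up on the adhesive as a transparent coating. Each reading will be taken upright through that original film, averaging nine positions per well at 440 nm, before I invert the plate again.

Pyruvate standards of 0.1–1.0 mM get the same handling for about 24 hours to reach completion. Product is (blank-corrected absorbance − intercept) / slope. The 1.0 mM ceiling corresponds to half my oxidized residues, so higher yields will need smaller volumes and a new calibration.

Gum can gel and trap color, so I will finish by reading the rinsed film and the liquid separately. Validation on polymers is thin, so I will also analyze the better enzyme's product directly.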